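Anyone mapping protein interactions in yeast would assume that cutting neatly between domains gives a fragment its best chance. Yet beta-spectrin cut this way barely binds one partner, while removing one more helix gives strong binding, probably by exposing the site. A conservative cut can thus preserve something that suppresses the remainder.

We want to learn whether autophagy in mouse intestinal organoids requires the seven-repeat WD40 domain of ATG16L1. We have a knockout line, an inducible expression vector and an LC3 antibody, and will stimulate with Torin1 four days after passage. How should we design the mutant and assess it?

We must choose how much of a region to leave, and leftovers can hide what a protein could do unencumbered. Excising one tidy repeat resembles the tidy spectrin cut, with a broken propeller as the potential inhibitor. It could exaggerate the need for the domain.

That is only a suspicion in organoids, and reports from other systems conflict. In HeLa cells, however, deleting one repeat can abolish LC3 lipidation and block FIP200 binding at a site still present. Deleting all seven does less harm, but can slow induction and reduce basal degradation.

End the construct before the first repeat, and test it against knockout and expression-matched full-length organoids. Collect samples at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin. Also compare long-lived protein breakdown in untreated cultures, which a stimulated endpoint cannot report.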